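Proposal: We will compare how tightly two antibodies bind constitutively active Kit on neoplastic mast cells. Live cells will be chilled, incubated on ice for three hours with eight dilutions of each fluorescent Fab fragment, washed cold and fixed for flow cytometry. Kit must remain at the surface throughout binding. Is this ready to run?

Review: Fc receptors are the usual worry when staining mast cells, but Fab fragments lack the region that they bind.

I looked harder at the reliance on one measure to stop uptake, since an outcome can survive the loss of one route if another is available. Impaired mice can hang from a cage top as long as healthy ones, probably by hooking their paws and wrapping their tails. Likewise, at 37 °C, blocking clathrin alone can deplete mutant Kit within three hours, apparently by diverting it into raft-dependent uptake. Laboratories differ on this, so warm incubations need a blot for mature Kit, comparing 50 µM Pitstop 2 with and without 1 µg/mL filipin.

Diversion, however, needs a working second route, and your cells are on ice. Cold halts clathrin-dependent and raft-dependent uptake alike, so surface Kit will stay put without either drug. Run the titration as written.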